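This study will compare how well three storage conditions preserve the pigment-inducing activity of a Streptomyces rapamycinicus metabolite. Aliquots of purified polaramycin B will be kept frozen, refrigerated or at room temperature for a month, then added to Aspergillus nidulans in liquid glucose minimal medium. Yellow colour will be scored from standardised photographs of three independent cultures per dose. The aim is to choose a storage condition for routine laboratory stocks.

The inducer here is a purified compound delivered into liquid at a chosen dose. Visibility is a concern when the fungus faces a live bacterial colony on minimal agar, where dense growth seems to make the yellow difficult to see, and that assay calls for nutrient-free agar with individual feeding plugs. In liquid minimal medium, however, about 0.5 µg/mL polaramycin B induces the response even with glucose present. The study will therefore retain its usual medium.

Each stored aliquot and a freshly prepared standard will be tested in a twofold dilution series spanning 0.5 µg/mL. Inoculum, culture volume, solvent concentration and incubation time will be held constant. Solvent-only cultures will define background colour, and a run will be accepted when the fresh standard is clearly yellower than that background.

A scorer unaware of the treatments will record the lowest nominal dose that gives distinct yellowing in each replicate series. A consistently higher threshold than the standard's will be read as lost activity. The laboratory will adopt the most convenient storage condition whose threshold matches the fresh standard.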